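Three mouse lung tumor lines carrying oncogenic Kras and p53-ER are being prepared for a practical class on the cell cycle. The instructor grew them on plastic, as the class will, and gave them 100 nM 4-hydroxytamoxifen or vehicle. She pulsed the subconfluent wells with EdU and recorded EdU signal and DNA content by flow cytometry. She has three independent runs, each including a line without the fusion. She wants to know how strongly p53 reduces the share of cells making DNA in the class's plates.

Begin with what produces the signal. A cell incorporates EdU if it is copying DNA during the pulse. When p53 blocks entry into S phase, cells already replicating finish and few replace them, so the labeled share falls.

Next, consider whether the plate could distort the answer. It can when monolayers are used to decide whether p53 kills cells in a tumor. Lines of this kind may only arrest on plastic while also undergoing apoptosis in Matrigel and in mice, so that question calls for 3D cultures with a 2D comparison. The effect is not seen uniformly across laboratories, and anyone asking about killing should check both formats.

Here the quantity wanted is DNA synthesis in the class's own plates. The measured system is the system of interest, and monolayers detect arrest adequately. The standard calculation therefore follows.

1. Gate intact single cells, because debris and doublets would distort the counts. Set the EdU threshold above the unlabeled population and apply it consistently within each run.
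2. Each remaining cell is either labeled or unlabeled, so estimate the replicating share as f = EdU-positive cells / all gated cells.
3. Lines cycle at different baseline rates, so divide by the vehicle value from the same line and run: R = f(treated) / f(vehicle).
4. Since R is the proportion of labeling that remains, the reduction is 100 × (1 − R) percent.
5. The drug could slow cells independently of p53, so repeat the calculation for the line without the fusion. Its R should be near one.
6. Inspect DNA content to confirm that S phase has emptied and to see where cells accumulate.
7. Cells in one well share their handling, so use runs as replicates and give each line's mean reduction and spread.

The instructor can report this as the reduction in S-phase fraction in monolayers. Her existing data answer the question, and no gels are needed.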